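Dear student,

Ragged timing after a heat shock is easily blamed on too little heat. But when a heat-triggered gene starts DNA replication in fly salivary glands, 35 °C synchronises nuclei better than 37 °C, probably because the hotter pulse stalls transcription and cells recover unevenly. A stronger stimulus can bring its own interference.

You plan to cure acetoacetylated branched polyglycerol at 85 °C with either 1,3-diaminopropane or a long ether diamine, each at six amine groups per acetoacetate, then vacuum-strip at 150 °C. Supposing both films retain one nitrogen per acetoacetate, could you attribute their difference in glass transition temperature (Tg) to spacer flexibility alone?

You too are relying on one forceful setting, where a competing process may erode the result. Your diamine excess corresponds to the hotter pulse, and Tg to synchrony, although the mechanisms are unrelated. The diaminopropane film will fall short of its best Tg, so you would misjudge the spacer's effect.

The likely reason is that diaminopropane bound at one end attacks its own enamine. The resulting six-membered aminal withstands stripping and holds nitrogen without joining chains. Its Tg therefore peaks near 1.2 amines per acetoacetate and declines, while long diamines level off.

Remake that film at 1.0–1.2, and sample closely up to 2.5 to locate your maximum. Measure swelling or rubbery modulus for both networks before you credit anything to flexibility.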